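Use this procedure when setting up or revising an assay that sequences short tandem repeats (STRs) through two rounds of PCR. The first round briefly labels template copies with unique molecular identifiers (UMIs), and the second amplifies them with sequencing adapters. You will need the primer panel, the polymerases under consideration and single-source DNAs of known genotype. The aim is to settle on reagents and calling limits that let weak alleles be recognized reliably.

Give most of your effort to measuring stutter from the first-round polymerase.

1. Take Phusion Hot Start II as the first-round default. Combine 0.1 U with its buffer, 0.2 mM dNTPs, 2.5 mM MgCl₂, 0.5 M L-carnitine, primers at 40–100 nM each and 1 ng DNA in 10 µL. Cycle four times, allowing six minutes near 59 °C for annealing. This provides a low-stutter starting point.
2. Run every alternative on the same DNAs, however similar its specifications. Fidelity and processivity do not reliably predict strand slippage. SuperFi II shares Phusion's proofreading ability and also has a DNA-binding domain, but it can stutter about twice as much.
3. Hold the second-round enzyme constant, and optimize it last. Despite running many more cycles, it generally offers the smaller gain, even in raw data.
4. Determine the proportion of reads assigned to STRs under true labelling conditions. Enzyme and primers are limiting here, and polymerases such as Immolase may return very little usable sequence.
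5. Sort each locus's errors into n−1 (one repeat short), n+1 (one repeat long) and other, and divide each count by all assigned reads. Separate rates keep slippage distinct from substitutions.
6. Calculate the rates again after consensus, discarding families with fewer than three reads. Stutter should fall to around a third, but an enzyme that starts twice as high will tend to finish twice as high, because early errors can spread through a family.
7. Search wrongly resolved families for the true sequence. Its absence suggests a first-round error, which deeper sequencing cannot correct.
8. Re-establish stutter thresholds whenever an enzyme or lot changes, because old limits may let artifacts through as alleles.

These expectations come from limited experience with tetranucleotide repeats, so confirm them for your own repeat lengths and cycling program. They do not rank enzymes for non-repetitive targets.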